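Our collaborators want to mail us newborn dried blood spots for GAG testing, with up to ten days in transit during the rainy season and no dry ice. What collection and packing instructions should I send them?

Ambient shipping should be fine, because GAGs are stable in dried spots. Moisture is the main risk, so I would send these instructions.

Collect heel-prick blood on Whatman 903 or equivalent cards. Let the alcohol dry, wipe away the first drop and fill at least three circles, each with one large drop that soaks through from one side. Do not layer drops, touch the circles or use heparinized capillaries, since heparin is itself a GAG. Record the ID, birth and collection times, gestational age and any transfusion or heparin treatment.

Dry the cards flat for at least four hours, or overnight in humid weather, ideally in an air-conditioned room and away from sun and heaters. Seal each fully dry card in a foil barrier bag with two or three fresh silica gel sachets and a humidity indicator. Refrigerate until dispatch, or freeze at −20 °C if waiting over a week. Ship early in the week in a waterproof outer envelope marked "Exempt human specimen", with a blank card from the same lot.

On arrival, log the indicator reading, request repeats for damp or moldy cards and freeze the rest with desiccant. Send control spots on a trial round trip first and compare them with frozen duplicates, especially if enzyme assays are planned, as enzymes tolerate heat less well.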